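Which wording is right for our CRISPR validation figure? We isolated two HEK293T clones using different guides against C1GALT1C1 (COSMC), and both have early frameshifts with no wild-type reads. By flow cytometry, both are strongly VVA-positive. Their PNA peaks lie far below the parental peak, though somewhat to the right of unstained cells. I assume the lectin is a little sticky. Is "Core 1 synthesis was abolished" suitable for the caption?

Run a C1GALT1 knockout of your HEK293T line beside the clones before choosing that caption. It lacks the Core 1 synthase itself, so it shows how sticky PNA really is, which unstained cells cannot do.

Your frameshifts remove the synthase's main chaperone. However, the related gene COSMC2, long regarded as a pseudogene, appears to do the same job poorly. Perfectly edited cells can therefore keep a little Core 1, even while VVA shows plenty of Tn. Here is how to find out.

1. Treat every line with neuraminidase so that sialic acid does not mask Core 1, then repeat both stains.
2. Include no-lectin and competing-sugar tubes. Successful competition establishes carbohydrate binding but does not identify the glycan.
3. Acquire everything at the same settings, with the dim peaks clearly resolved.
4. Using the synthase knockout's PNA intensity as background, calculate (clone − background) / (parent − background). A value reproducibly above zero probably indicates Core 1. Report it as relative lectin binding, since glycan amounts and carrier proteins require mass spectrometry.
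5. Check the peak shapes. Rare cells at parental brightness point to a mixed culture. A uniformly dim population fits either compensation or cross-reactivity, which the synthase knockout helps separate.
6. To test compensation, knock out COSMC2 in a clone, making sure that guides and genotyping primers distinguish it from COSMC. A fall to background implicates COSMC2. Expressing it in the resulting PNA-negative cells should partly restore staining.

The case for this backup comes from lectin staining in only a few lines, and it should not operate where COSMC2 is unexpressed.

With your present data, write "Core 1 was strongly reduced," and add that the remaining staining may reflect COSMC2-supported synthesis. If later work requires none at all, target C1GALT1 or both chaperone genes and verify the loss.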